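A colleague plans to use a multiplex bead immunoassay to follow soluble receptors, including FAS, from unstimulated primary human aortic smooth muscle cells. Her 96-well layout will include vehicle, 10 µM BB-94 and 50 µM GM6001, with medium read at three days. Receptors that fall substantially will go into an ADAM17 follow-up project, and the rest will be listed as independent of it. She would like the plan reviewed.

Knock down ADAM17 before listing FAS as independent of it. In this cell type, both drugs lower soluble FAS only slightly, whereas knockdown reduces it. Reading the medium with beads does nothing to remove that risk. The cause of the mismatch is unsettled, as is its relevance to her other receptors.

She should transduce separate cultures with two independent ADAM17 shRNAs and a non-targeting control, select them, let them recover, and confirm depletion by western blot. She should then assay 72-hour medium and correct for cell number. Lysates are no substitute, because cellular FAS does not detectably rise.

Knockdown has no demonstrated advantage under matched conditions, so she should include BB-94 and vehicle arms with the same solvent, feeding and timing. A known ADAM17 substrate belongs on the panel too, and a negative from any treatment that leaves it unchanged should be distrusted.

If both shRNAs lower FAS, it goes into the follow-up project, with splice-form, vesicle and rescue tests scheduled before any claim of cleavage.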